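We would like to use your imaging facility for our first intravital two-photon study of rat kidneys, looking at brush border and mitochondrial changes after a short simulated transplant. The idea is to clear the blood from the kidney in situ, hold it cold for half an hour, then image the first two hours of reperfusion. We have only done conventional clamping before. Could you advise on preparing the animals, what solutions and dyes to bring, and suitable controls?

Bring HTK preservation solution for the flush. Cold saline can injure rat kidneys more than 30 minutes of warm clamping and may disrupt brush border anchoring. This varies between labs, so check both fluids in a pilot. We'd suggest a terminal preparation, with three pilot rats per fluid.

1. Use young rats under isoflurane at 37°C, with a jugular line and the left kidney exteriorized.
2. Flush through an isolated aortic segment with 3 to 5 mL of heparinized HTK at 4°C, venting the renal vein. Cool for 30 minutes and repair before unclamping. UW needs rinsing out because of its potassium.
3. Bring TMRM for mitochondrial potential, Hoechst 33342 for nuclei and 150 kDa FITC-dextran for flow. Filtered 3 kDa Cascade Blue dextran outlines the brush border, but phalloidin on fixed tissue confirms damage.
4. Include time-matched shams, flush-only controls, vessel repair without flushing, and unflushed warm ischemia of equal duration.

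Load TMRM and take baseline images before flushing, and monitor kidney temperature, since cooling alters its signal.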